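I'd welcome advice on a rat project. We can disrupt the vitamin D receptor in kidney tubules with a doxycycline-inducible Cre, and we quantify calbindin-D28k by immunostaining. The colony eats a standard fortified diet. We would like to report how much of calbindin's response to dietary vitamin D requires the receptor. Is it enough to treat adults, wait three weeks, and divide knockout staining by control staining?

Expression induced before a receptor is deleted can remain long afterward, sometimes for weeks. Your rats have always eaten vitamin D, so your ratio could count old calbindin as a receptor-independent response. A longer delay would not reliably solve that.

Begin with a pilot in control rats, confirming that withdrawal lowers calbindin and refeeding brings it back. The support for this design comes from a different vitamin and target in mice, so you must establish your own timings. Body stores may require starting with the mothers. Agree on health and calcium monitoring with your veterinarian.

For the main experiment, withhold vitamin D until staining is low. Give doxycycline to knockouts and Cre-negative littermates while they are still depleted, and verify receptor loss. Then refeed part of each genotype for long enough that controls match continuously supplemented rats, leaving the others depleted.

Subtract depleted from refed staining within each genotype, and report 1 − (knockout increase / control increase). This describes induction, and established calbindin might be maintained differently.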